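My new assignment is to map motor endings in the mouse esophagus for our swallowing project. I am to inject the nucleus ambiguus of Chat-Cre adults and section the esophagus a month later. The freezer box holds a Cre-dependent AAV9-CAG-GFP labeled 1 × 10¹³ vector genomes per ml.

Although my target organ is the esophagus, the virus goes into the ventrolateral medulla, where AAV has been reported to turn suddenly toxic two to three weeks later. Full-strength stock could cost me the animals before my endpoint. I will dilute it tenfold in cold sterile PBS and give three 50 nl deposits along the nucleus. That recipe comes from limited experience with cardiac labeling, so I must confirm both tolerance and esophageal signal in a month-long pilot, with daily health checks, preset humane endpoints and GFP immunostaining.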